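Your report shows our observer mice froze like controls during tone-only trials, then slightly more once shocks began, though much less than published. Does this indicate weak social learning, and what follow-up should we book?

Not on its own. If these trials were during observation, matching the controls is expected before any shocks, and the small rise afterward suggests a weak response to the demonstrator, if it exceeds the controls' change over the same trials. Freezing during observation mainly measures fear contagion, whereas learning is shown by testing the observer alone later. I'd book that test first if these mice are still available and haven't had it: five minutes in the original chamber, then four or five tones in a different context, ideally about 24 hours after conditioning. A later test is still useful, though a negative result is less informative.

If the trials were the observers' own conditioning after watching, weak social learning is more plausible. Ask us how they were housed, since isolating C57BL/6J observers from even a day before observation may shrink the boost that watching gives their own conditioning. This isn't firmly established, so if yours were isolated, compare grouped and isolated observers, each with matching controls.

Before booking new animals, ask us for demonstrator freezing and blind hand scoring of a few observer videos. If demonstrators reacted weakly, shock delivery needs checking. If hand scores exceed the automated ones, the files need reanalysis. If both are fine, the likeliest explanation is a difference from the published protocol. Many high values come from frequent, strong shocks or observers with prior shock experience, and naive mice often freeze only modestly to a tone. Strain and familiarity matter too.

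For a new cohort, I'd book about 12 pairs per group, comparing observers of shocked and unshocked demonstrators, with next-day recall as the main outcome. Use cagemates, several days of handling and a clear, perforated divider, and keep observers group-housed before and between sessions. Include C57BL/6J observers as a benchmark if yours are another strain or a mutant line. A common contextual protocol is five minutes of habituation followed by a 1 mA, two-second shock to the demonstrator every ten seconds for four minutes, subject to your animal approval.

If you specifically need tone learning, keep the pairings and add observers given one mild shock in another context a day earlier, with equally pre-shocked controls. Should freezing stay low, test direct fear conditioning. Normal direct learning, alongside good observational learning in the benchmark mice, would support a specifically social deficit.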